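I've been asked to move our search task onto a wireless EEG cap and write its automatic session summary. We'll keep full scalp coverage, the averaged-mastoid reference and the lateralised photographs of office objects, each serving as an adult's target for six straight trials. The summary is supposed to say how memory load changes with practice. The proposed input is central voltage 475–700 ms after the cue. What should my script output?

I can't label that number "load". In adults repeating a search for one photographed object, it grows less negative while errors, response times and contralateral delay activity (CDA) fall. A wireless cap still sums overlapping sources, so my script would announce rising load as storage dropped.

I'll have it plot polarity and scalp maps first, then list 200–250, 350–450 and 475–700 ms separately. The last column will be headed "late voltage", and the load statement will come from speed, accuracy and CDA at PO7/8 and P7/8 over 300–1000 ms.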